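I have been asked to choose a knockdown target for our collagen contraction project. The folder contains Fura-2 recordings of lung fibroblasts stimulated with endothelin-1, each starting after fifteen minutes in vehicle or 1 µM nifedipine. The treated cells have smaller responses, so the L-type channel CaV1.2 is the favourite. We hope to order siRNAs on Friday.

A quick yes could commit us to silencing a channel these cells never use. Nifedipine may have raised Ca²⁺ before recording began, shrinking the response through a higher baseline or emptier stores. That effect is sparsely documented, so I must look myself.

Before ordering, I will try 50 mM KCl in place of equimolar NaCl, then endothelin-1. A response to endothelin-1 alone argues against CaV1.2. If potassium works, I will film two untreated minutes and ten of nifedipine wash-in, alongside vehicle. Should the drug raise Ca²⁺, these files cannot justify the target.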